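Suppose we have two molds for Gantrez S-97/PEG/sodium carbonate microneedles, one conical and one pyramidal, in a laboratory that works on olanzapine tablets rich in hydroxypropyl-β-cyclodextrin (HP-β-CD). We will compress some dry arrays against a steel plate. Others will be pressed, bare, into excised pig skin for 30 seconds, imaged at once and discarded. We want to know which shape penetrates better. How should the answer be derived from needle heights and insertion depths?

Begin with what produces each reading. A dry needle under load either pierces the skin or deforms against it. The outcome depends on its shape, its dry stiffness, the force applied and the resistance of the skin. All of these act within seconds.

Next, ask whether anything that happens later bears on the question. Needles of this Gantrez recipe leave their tips in excised pig skin after 24 hours under olanzapine tablets containing roughly 80% or more HP-β-CD, and dry tests give no warning of it. These arrays, however, carry no tablet and are discarded straight after insertion. There is no period of wear, and penetration is settled before the gel swells. The ordinary dry tests therefore measure exactly what is wanted.

The calculation follows in five steps.

1. Since shape is the variable of interest, cast both designs from one blend, and cure and store them together.

2. A needle that yields becomes shorter. Measure its height before compression, H0, and after a fixed load, H1. The percentage height loss is 100 × (H0 − H1)/H0.

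3. The load is shared among the needles, so insert fresh arrays at the same force per needle. Skin varies, so test both shapes on neighboring sites of each piece.

4. From the images, measure the inserted length, D. The percentage insertion is 100 × D/H0, using the starting height of those needles. Also record the fraction of needles that entered the skin.

5. Needles on one array share a single press and are not independent. Average within each array, then compare the shapes using arrays as replicates and accounting for the piece of skin.

Choose the shape that enters more deeply and consistently while losing little height.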